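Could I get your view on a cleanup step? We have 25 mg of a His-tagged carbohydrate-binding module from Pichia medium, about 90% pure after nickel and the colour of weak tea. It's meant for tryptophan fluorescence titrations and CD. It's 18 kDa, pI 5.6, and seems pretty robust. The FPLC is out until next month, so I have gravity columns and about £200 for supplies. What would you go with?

I'd wash it on nickel with the detergent LDAO, which can release Pichia pigment that clings through salt and imidazole washes. A gram should fit your budget.

It may not suit your module, so try 1 mg first. Dialyse into 20 mM Tris, 150 mM NaCl, pH 8, and rebind. Wash with 20 column volumes containing 1% LDAO, then 30 without, and elute with 300 mM imidazole.

Dialyse into 10 mM phosphate for CD, and check folding and binding against untreated protein. Judge success by loss of absorbance at 320 to 500 nm and a clean tryptophan emission spectrum with 295 nm excitation, because even invisible pigment can distort titrations.

Failing that, try 5 mL of Phenyl Sepharose (methacrylate beads if your module binds agarose). Load in 20 mM phosphate, pH 7, with 1.5 M ammonium sulfate, checking it stays soluble, then step down through 1, 0.5 and 0 M.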